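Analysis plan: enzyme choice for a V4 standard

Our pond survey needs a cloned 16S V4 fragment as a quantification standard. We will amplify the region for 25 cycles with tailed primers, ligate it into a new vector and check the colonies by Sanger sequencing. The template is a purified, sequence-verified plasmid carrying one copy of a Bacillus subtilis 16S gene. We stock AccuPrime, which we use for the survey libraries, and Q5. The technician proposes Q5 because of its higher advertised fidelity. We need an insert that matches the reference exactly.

A hasty assessment would reject Q5 because it can make many chimeras in V4 libraries, and would give up base accuracy for no benefit. That concern applies to mixed communities, where an incomplete strand from one gene primes on a related gene and is finished as a hybrid. Fidelity does not predict how often this happens, so enzymes for such libraries must be compared on a mock community.

This reaction contains one 16S sequence. An incomplete strand can only resume on another copy of that sequence, which restores the intended product. Misincorporation is the error that matters, because a colony inherits any wrong base in the molecule that founded it. Advertised fidelity describes exactly that error.

We will therefore use Q5 under the manufacturer's recommended conditions, without a mock comparison. We will confirm a single band of the expected size, clone it and sequence both strands of the inserts from four colonies. We will keep a clone that matches the reference at every position, including both vector junctions.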